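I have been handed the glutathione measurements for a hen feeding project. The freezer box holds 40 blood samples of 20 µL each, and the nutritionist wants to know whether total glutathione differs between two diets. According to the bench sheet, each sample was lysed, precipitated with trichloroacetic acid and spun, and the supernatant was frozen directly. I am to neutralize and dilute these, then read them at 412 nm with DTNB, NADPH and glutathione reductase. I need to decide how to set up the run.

My first thought is whether anything in these tubes will slow the enzyme. When people measure the disulfide alone, they often block reduced glutathione with N-ethylmaleimide and extract the excess with a solvent. If that extract makes up much of the reaction, dichloromethane costs about half the rate, and chloroform or ethyl acetate costs more. In that situation I would use three five-volume octanol extractions.

But these supernatants went straight into the freezer. They contain no blocking reagent and never touched an extraction solvent, which makes sense for total glutathione. An octanol wash would have nothing to fix, so I will run the ordinary assay.

I will give the standards and blank the same acid, neutralization and dilution as the samples, since the acid can slow the reductase even after neutralization. I will keep everything at one temperature and make sure the samples fall within the linear range. Then I will subtract the blank slope, divide by the calibration slope, correct for dilution and compare the diets in reduced glutathione equivalents.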